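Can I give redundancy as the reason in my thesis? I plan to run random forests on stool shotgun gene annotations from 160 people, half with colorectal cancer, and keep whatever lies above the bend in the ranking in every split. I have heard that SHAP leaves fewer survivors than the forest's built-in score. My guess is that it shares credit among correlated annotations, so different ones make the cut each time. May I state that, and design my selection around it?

You can offer it as a hypothesis, but the cause is unsettled. Correlated features also share credit under the built-in score, Gini importance, so redundancy alone would not explain the gap.

What you can state is the behavior. In gut shotgun cohorts of your size, knee cutoffs followed by a unanimity rule leave fewer features with SHAP, often none for annotations, while AUC stays comparable. Add that findings vary between labs, and don't call Gini's features truer because there are more of them.

Your design needs no mechanism. Make ten 80/20 splits, fit 20 forests per training set, average their Gini importances and cut at the knee. Refit on the survivors for up to five rounds, and report the features common to all ten splits at the round with the best median AUC.

To check the advantage in your cohort, score the same first-round forests with SHAP too, and count unanimous features at each metric's knee and at equal list lengths. Unless that goes against Gini, select with Gini and put redundancy in the discussion as a possibility.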